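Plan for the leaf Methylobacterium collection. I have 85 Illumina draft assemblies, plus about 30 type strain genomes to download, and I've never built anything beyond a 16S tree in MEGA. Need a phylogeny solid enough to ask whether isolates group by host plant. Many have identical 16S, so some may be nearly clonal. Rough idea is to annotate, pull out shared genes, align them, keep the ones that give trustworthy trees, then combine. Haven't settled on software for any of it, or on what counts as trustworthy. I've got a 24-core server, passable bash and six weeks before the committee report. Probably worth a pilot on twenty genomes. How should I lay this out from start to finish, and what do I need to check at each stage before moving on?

I'd build one tree from single-copy core genes, then resolve near-clones separately with SNPs. Judge genes mainly by orthology and alignment quality, since filtering on branch support or expected groupings can discard useful signal or bias the answer.

- In week one, run QUAST, CheckM2 and GTDB-Tk (check its memory requirement). Keep genomes over 95% complete and under 5% contaminated. Fetch type strains with NCBI Datasets, including Methylorubrum and a couple of Microvirga outgroups. Group species at about 95% ANI with skani.
- In week two, script the pilot on twenty genomes spanning the diversity, including one near-identical pair. Annotate everything with Bakta and run OrthoFinder. Expect hundreds to over a thousand single-copy genes, and look for a bad genome if you get far fewer.
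- In week three, run the full set. Keep genes that are single-copy in at least 95% of genomes, align proteins with MAFFT, back-translate with PAL2NAL, and inspect gappy alignments or extreme gene-tree branches. Build those trees one per core with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. If you also filter on support, start at a mean SH-aLRT of 70 to 75, counting zeros. FastTree's supports run much higher, so the equivalent 0.7 can pass nearly everything unless recalibrated against IQ-TREE. Record the fraction retained, and compare the combined tree with and without the filter.
- In week four, run partitioned IQ-TREE with model selection and 1,000 ultrafast bootstraps. Compare with ASTRAL and concordance factors, and treat conflicting nodes as uncertain. Within tight clusters, use Snippy with a close reference, then Gubbins to mask recombination.
- In week five, test host association by comparing the parsimony count of host changes with label permutations within sites. First collapse near-clones from the same plant to one representative, since they aren't independent colonizations. Check that the result holds across bootstrap trees and clone thresholds.

That leaves week six for writing and reruns. If the pilot stalls, GToTree with its Alphaproteobacteria markers gives a reportable tree within hours, though with less resolution among close relatives.

Before any of this, tabulate host against site, date and individual plant. If each host came from a different site, no tree can separate host from geography, and you'll want to frame the question accordingly.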